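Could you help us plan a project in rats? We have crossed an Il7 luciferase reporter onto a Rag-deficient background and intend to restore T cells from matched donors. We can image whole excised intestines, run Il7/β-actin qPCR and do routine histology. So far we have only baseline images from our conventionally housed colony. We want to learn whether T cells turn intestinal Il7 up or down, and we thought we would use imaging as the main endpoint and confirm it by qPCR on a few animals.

Run both assays and histology on every animal, because the two readouts may correctly point in opposite directions.

In lymphopenic mice, excess IL-7 expands the colonic epithelium while apparently repressing its own gene through the IL-7 receptor. Restored T cells consume the excess. The epithelium recedes, so total light drops, but that loss removes Il7 and β-actin together and barely affects their ratio. Relief of repression can then lift the ratio modestly. Reports are mixed even in mice, so you will need to test each link in rats.

1. **Look for hyperplasia first.** Compare untreated Rag-deficient and immunocompetent colons for crypt height, producers per crypt and the Ki67-positive fraction. Without overgrowth, you have little reason to expect dimming by this route.
2. **Collect matched measurements.** Start with the mouse interval of eight to twelve weeks after transfer. Image each colon, then take adjacent pieces for RNA and the same histology. Analyze small intestine separately, expecting weaker effects, and avoid antibiotics.
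3. **Account for producer number.** This is the decisive step. Calculate (recipient light ÷ control light) ÷ (recipient producers ÷ control producers). Use qPCR to confirm the direction of this estimate.
4. **Test feedback.** If you can obtain Rag-deficient hosts that also lack the IL-7 receptor, they should show no overgrowth and high Il7 mRNA, unaffected by transfer. Your usual recipients should approach that level.
5. **Distinguish consumption from activation.** Receptor-deficient donor cells should fail to reverse the overgrowth, but verify that they engraft. Animals with only naive T cells of irrelevant specificity should look reconstituted. These controls may have to be done in mice.
6. **Check the tissue's composition.** The prediction can fail if colitis contributes much leukocyte RNA, or if rat producers are a small population that is selectively lost.

Size the main experiment from your own pilot. To conclude that transcription rises per cell, add nascent RNA measurements in sorted producers. Available IL-7 protein would need its own assay.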